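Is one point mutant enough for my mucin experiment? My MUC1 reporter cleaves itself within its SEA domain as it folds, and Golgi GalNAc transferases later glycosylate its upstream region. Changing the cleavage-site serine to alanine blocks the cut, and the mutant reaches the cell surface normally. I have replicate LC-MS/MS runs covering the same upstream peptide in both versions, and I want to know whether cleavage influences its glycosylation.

Yes, use the mutant you have. Cleavage-site substitutions become suspect when one enzyme both cuts and modifies a protein, because it may stick at the uncleavable site and neglect nearby targets. That calls for disrupting docking and deleting the site. Your reporter cuts itself, and separate enzymes add the sugars, so this concern does not apply.

Divide each glycoform's signal by the total for that peptide, including its unmodified form, and compare the two distributions. A shift beyond replicate variation supports an effect of cleavage.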